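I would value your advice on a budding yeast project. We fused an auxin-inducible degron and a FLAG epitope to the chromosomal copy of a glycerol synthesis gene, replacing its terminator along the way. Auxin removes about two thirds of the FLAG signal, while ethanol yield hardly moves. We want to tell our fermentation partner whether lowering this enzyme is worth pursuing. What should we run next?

Compare enzyme abundance and ethanol yield with the untagged parent, testing both strains with and without auxin. Adding a tag and replacing the terminator can change expression, so your untreated strain may be far from normal. FLAG cannot detect the parental enzyme, so use targeted mass spectrometry on cultures at matching growth phases. Divide the normalised amount in each tagged culture by that in the untreated parent. A threefold starting excess would mean auxin merely restores normal abundance. In that case, deplete further before advising your partner.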